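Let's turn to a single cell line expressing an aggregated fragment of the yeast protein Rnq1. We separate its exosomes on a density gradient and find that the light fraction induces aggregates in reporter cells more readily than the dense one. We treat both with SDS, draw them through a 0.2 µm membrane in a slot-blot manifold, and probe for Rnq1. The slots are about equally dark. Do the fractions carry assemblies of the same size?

Those slots cannot tell you. SDS dismantles sensitive assemblies, and the filter favors large survivors. Semi-denaturing agarose gels won't rescue you, because they also use detergent and resolve small oligomers poorly. You have to tie the subunits together before detergent touches them.

So put intact vesicles in PBS, free of Tris, and match them for Rnq1 content. To 10 µL, add 5 µL of fresh 0.015% glutaraldehyde, making 0.005%. After 15 minutes at 37°C, quench with 1 µL of 1 M Tris-HCl, pH 8. Now run SDS-PAGE, blot the whole gel, and compare the shares of monomer, discrete oligomers, and larger material.

Do the same with lysate and exosomes from cells whose Rnq1 is entirely soluble. Why both? The lysate lets you titrate the cross-linker for this protein: it should stay monomeric at a dose that reveals oligomers in your samples. The exosomes may smear even then, possibly through crowding, so a smear alone doesn't establish aggregation.

Remember that incomplete linking understates size, and count particles before crediting size for the activity.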